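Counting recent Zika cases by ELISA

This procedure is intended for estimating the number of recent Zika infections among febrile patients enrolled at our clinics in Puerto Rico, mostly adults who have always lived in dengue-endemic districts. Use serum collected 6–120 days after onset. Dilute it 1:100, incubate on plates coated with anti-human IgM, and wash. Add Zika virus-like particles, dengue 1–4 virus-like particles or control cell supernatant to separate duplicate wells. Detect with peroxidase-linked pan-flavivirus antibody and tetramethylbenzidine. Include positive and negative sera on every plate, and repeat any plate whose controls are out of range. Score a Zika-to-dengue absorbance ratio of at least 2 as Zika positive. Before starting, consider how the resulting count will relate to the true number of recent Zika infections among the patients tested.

The count should be reasonably close to the true number of recent Zika infections, with a modest shortfall mainly from sera taken at the edges of the window, when IgM is still rising or has begun to wane.

Most of these adults will have had dengue, so consider whether recalled antibodies could raise the dengue signal and pull the ratio below 2. To do so, they would have to be retained on the plate. The recall response is predominantly IgG, which is washed away before antigen is added, and IgM from dengue infections years earlier will have disappeared. The IgM made during Zika infection generally binds Zika particles considerably better than dengue particles, even in dengue-immune people. Earlier dengue may lower an occasional patient's ratio enough to matter, but it should not greatly distort the total.

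The ratio also protects against overcounting. Patients with recent dengue may give a signal in the Zika wells, but their dengue signal will normally be higher. Report the number of ratio-positive patients as the estimate, together with the number tested.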